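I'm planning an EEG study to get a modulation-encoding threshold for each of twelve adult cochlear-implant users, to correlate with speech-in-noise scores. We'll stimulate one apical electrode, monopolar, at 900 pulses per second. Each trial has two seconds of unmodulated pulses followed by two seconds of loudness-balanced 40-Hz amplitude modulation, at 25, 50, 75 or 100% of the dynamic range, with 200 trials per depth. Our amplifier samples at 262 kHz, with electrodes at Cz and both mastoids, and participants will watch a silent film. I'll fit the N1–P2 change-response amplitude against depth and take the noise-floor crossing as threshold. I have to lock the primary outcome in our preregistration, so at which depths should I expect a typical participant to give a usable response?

The modulation starts as a change in pulse amplitude on one apical electrode, and the nerve should follow 40 Hz well on a 900 pulse per second carrier. Monopolar current spread doesn't trouble me, since no place discrimination is required. A loudness step could masquerade as modulation sensitivity, but balancing largely removes it.

That also removes much of what would drive N1–P2. By the time the signal reaches cortex, it can become a transient response to the switch or sustained activity locked to each cycle. With place and loudness unchanged, the transient depends on the onset of roughness, which can be clearly audible yet evoke very little in someone watching a film. The sustained route is favoured, because 40 Hz drives awake adult auditory pathways particularly well.

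Next comes averaging. Two seconds allows reasonable recovery between changes, and 200 trials reduce noise about fourteenfold, so neither choice is faulty. Still, ten microvolts of background leaves roughly 0.7, uncomfortably near a response of perhaps one microvolt. If only the deepest condition clears that floor, the fitted crossing is mostly noise, and missing thresholds would cripple a correlation across twelve people.

The same recordings contain 400 seconds of steady-state activity per depth. Stimulation artefact also lands at 40 Hz, but your amplifier provides about 290 samples per pulse interval, which should allow interpolation across each pulse and most of its tail.

I therefore expect a typical participant to give a usable N1–P2 at 100% at best, occasionally at 75%, and not below, leaving too few points for a threshold. I would preregister the 40-Hz steady-state threshold as primary, using Cz against the contralateral mastoid after pulse blanking. My one check would be that its phase shows a neural lag relative to the artefact. I am fairly confident that this will yield more thresholds, though less sure exactly where the change response disappears.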